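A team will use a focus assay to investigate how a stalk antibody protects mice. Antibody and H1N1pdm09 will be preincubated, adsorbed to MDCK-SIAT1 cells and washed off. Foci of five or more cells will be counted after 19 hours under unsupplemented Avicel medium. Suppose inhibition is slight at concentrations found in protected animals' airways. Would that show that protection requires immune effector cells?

Model answer: A brief exposure is being used to explain a sustained one. If an agent acts throughout multiplication, a test that withdraws it early underestimates its direct effect, and invites other explanations for the shortfall.

The mice have antibody throughout infection, but the monolayers lose it before spread begins. Stalk antibodies probably restrict spread directly, by binding HA on infected cells. The team could thus credit effector cells with work that antibody does alone.

The conclusion would not follow. Focus reduction by a stalk antibody can depend chiefly on its presence in the overlay, with washout costing about tenfold, on evidence limited to one antibody. The team should compare continuous, overlay-only and washout titrations in triplicate. Strong inhibition at airway concentrations, with antibody in the overlay, would mean that direct antiviral action remains a possible explanation.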